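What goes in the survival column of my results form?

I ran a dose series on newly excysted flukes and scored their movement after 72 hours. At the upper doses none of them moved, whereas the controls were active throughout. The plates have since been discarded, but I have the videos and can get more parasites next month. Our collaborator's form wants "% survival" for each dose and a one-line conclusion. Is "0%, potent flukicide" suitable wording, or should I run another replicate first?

Most people would enter 0% and repeat the movement assay to be safe. However, paralysed and dead flukes will look equally still in every repeat. Juveniles can survive days of complete immobility, even at around a thousand times the concentration that halves their movement.

For those doses, give the number moving and write "not determined" under survival, even though the form wants a percentage. Your conclusion should be, "The compound inhibits motility, and viability staining is recommended." The evidence on how often still flukes survive is thin, so there is no correction factor to borrow.

Next month, follow the final reading with three washes in phosphate-buffered saline at 37°C. Stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in the dark. Solvent controls should be green, and a killing control should be red. Viability is 100 × green-only flukes / flukes examined, with ambiguous individuals listed separately. Reserve "flukicide" for confirmed death. To learn whether green flukes can recover, run a separate washout and keep culturing.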